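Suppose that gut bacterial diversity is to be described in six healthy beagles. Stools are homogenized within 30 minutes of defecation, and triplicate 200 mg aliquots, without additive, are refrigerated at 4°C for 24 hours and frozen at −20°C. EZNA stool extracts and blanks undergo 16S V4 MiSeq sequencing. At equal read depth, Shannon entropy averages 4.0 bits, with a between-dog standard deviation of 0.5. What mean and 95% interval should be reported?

If this estimate proved wrong despite clean blanks and close triplicates, the cause would be something that all the aliquots shared. The day in the fridge is one such step, since growth or DNA loss would affect them alike. However, 4°C greatly slows most gut bacteria, and anaerobes that die on exposure to air still contribute DNA over so short a period. Substantial blooms are mainly a concern with warm or prolonged storage. To rival your sampling uncertainty, storage would have to move Shannon entropy by about half a bit, which means roughly a 30–40% change in the effective number of taxa. After prompt homogenization and 24 hours of refrigeration, I would roughly expect a tenth of a bit or so, although individual taxa may shift more.

Extraction and amplification are the other shared steps. Tough Gram-positive cells can be under-recovered, and V4 primers and sequence processing affect which taxa are counted. Blanks cannot reveal this. These effects can matter when comparing different protocols, but they are part of any 16S diversity measurement, and nothing here suggests an unusual failure. They call for stating the method alongside the number.

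The independent unit is the dog, so average each animal's triplicates and use six values. Taking 0.5 as the standard deviation of those dog means, the standard error is 0.5 divided by the square root of 6, or 0.204. Multiplying by the t value for five degrees of freedom, 2.571, gives a margin of 0.52.

Report a mean Shannon entropy of 4.0 bits, with a 95% confidence interval of about 3.5 to 4.5 bits (six dogs, standard deviation 0.5). This interval describes the mean for comparable healthy beagles under your protocol. Include the read depth, taxon definition and storage conditions, with no correction for refrigeration.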